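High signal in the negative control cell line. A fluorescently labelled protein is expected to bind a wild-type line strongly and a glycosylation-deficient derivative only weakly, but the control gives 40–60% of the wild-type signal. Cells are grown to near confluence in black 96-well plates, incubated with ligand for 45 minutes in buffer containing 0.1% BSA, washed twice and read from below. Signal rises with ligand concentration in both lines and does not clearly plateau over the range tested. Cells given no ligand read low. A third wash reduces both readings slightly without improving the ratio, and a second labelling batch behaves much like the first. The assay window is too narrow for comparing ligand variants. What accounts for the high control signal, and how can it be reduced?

The likeliest cause is ligand adsorbing to exposed plastic or matrix, which a bottom read counts along with the cells. Run the same titration in cell-free wells pretreated with culture medium, and inspect stained cells by fluorescence microscopy.

- If cell-free wells are bright, adsorption is responsible. Block for 30 to 60 minutes with 1 to 2% BSA, include 1% during binding, and subtract matched blanks.
- If control cells contain bright puncta, suspect uptake, especially with warm incubations. Prechill the cells, then bind and wash at 4°C.
- If their surfaces are uniformly bright, nonspecific binding is likely. Lower the ligand concentration, spin out aggregates at about 16,000 g for ten minutes, and aim for one or two hydrophilic dyes per protein, since both batches could be overlabelled.
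- If surface staining persists, the mutant may retain binding glycans or another receptor. Check its phenotype by flow cytometry at the assay passage, with an appropriate antibody or lectin (10E4 for heparan sulfate).
- If only some control cells are bright, the culture may include glycan-producing cells, which the reader averages with the rest. If the same stain shows a positive subpopulation, subclone and keep a verified negative clone.

Extra washing is unlikely to help. Compare variants at the concentration giving the best ratio with adequate signal, and normalise to a nuclear stain, since the lines may differ in coverage.

If the window remains narrow, detach cells with EDTA, stain in suspension and use flow cytometry, which excludes plate-bound ligand and lets you gate out dead cells.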